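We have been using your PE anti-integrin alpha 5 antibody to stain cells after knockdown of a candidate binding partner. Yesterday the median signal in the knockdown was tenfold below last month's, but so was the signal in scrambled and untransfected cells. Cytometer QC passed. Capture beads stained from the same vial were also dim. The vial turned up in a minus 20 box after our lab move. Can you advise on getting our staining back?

The antibody has most likely been damaged by freezing, and you will need a fresh vial. PE is a protein fluorophore that can lose fluorescence irreversibly when frozen. Dim capture beads point to the reagent because they bind it regardless of integrin expression, and the passing QC makes an instrument fault unlikely.

Before ordering, check that yesterday's PE voltage or gain matched last month's, since QC can pass even when an experiment's settings have changed. Beads stained with another properly stored PE antibody will settle this today. If they are as bright as usual, the vial is at fault. If they are dim too, restore the earlier settings and check the laser and filter configuration.

When the replacement arrives, compare both vials on beads and untransfected cells. Titrate around the datasheet amount, staining for 20 to 30 minutes at 4 °C in the dark, and keep your detachment method consistent. Adding more of the old antibody won't give reliable results. If you need data sooner, use a flow-validated unconjugated alpha 5 antibody with a fluorescent secondary.

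Please repeat yesterday's knockdown comparison with all controls stained together, as the weak signal could have hidden a real difference. Store the new vial at 2 to 8 °C, protected from light, and check that freezer box for other PE, APC or tandem conjugates.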